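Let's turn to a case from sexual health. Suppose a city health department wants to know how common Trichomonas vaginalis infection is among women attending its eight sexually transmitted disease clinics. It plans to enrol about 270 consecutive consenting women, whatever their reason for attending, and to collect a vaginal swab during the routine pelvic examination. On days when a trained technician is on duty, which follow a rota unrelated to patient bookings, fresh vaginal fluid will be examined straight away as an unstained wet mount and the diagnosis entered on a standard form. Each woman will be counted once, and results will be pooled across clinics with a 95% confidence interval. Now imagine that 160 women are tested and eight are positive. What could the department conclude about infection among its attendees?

A wet mount works by letting us see live trichomonads, which we recognise by their jerky movement among epithelial cells and leukocytes. We examine only a tiny drop, so a woman with few parasites may have none in the fields we search. Reading the slide immediately preserves motility, and training helps with recognition, but neither makes up for low numbers. Compared with nucleic acid amplification, we can expect microscopy to find roughly 40 to 70% of infections, and often fewer among women without symptoms. A motile trichomonad is distinctive, so false positives are rare and will not offset the misses.

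Is that enough to change our answer? Eight of 160 is 5%, with an exact 95% confidence interval of about 2 to 10%. If we detected only 40 to 70% of infections, those eight positives would represent roughly 11 to 20 infected women, or a prevalence of about 7 to 13% before allowing for sampling error. Because we enrol women whatever their reason for attending, we should expect many infections to be of the light, symptomless kind that microscopy misses.

The untested women are a smaller matter. Since the rota is unrelated to bookings, losing them costs us precision without pushing the estimate either way. Missed infections always push it down, and our confidence interval takes no account of them. Testing more women would only narrow the interval around the wrong value.

We can therefore conclude that about 5% of attendees are positive by wet mount, and that true prevalence is probably substantially higher, perhaps around double. To measure it, we should test the vaginal swabs from all 270 women with a nucleic acid amplification assay, which would also remove our dependence on the technician's rota.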